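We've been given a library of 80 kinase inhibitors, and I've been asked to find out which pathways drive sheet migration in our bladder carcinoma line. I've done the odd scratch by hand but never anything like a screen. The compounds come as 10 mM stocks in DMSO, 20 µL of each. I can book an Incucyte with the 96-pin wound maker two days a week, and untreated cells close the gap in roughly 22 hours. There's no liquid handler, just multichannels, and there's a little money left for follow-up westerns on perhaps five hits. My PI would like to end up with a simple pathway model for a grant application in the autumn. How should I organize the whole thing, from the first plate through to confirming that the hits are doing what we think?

I'd screen everything at 1 µM in three independent runs, then confirm the best five.

- Pilot seeding density on ImageLock plates, starting around 30,000 cells per well, with 1 µM cytochalasin D as your positive control.
- Make 1 mM DMSO daughter plates to spare stocks, then dilute 1:1,000 through medium.
- Split compounds across two plates, each with scattered DMSO and positive controls, changing positions between runs.
- Image every two hours and score relative wound density around 12 hours, before controls close.
- Retest hits from 10 nM to 10 µM, with a death dye and mitomycin C to exclude toxicity and proliferation.
- Blot each target's direct phosphosite at 1 and 12 hours against time-matched DMSO, and confirm with an unrelated inhibitor or siRNA, since kinase inhibitors have multiple targets.

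Build the model from pathways with several hits, ordering them provisionally by which inhibitors suppress each other's readouts. Downstream signals can also rise despite inhibition, as phospho-ERK sometimes does under FAK inhibitors. This varies between lines, so check yours at both times.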